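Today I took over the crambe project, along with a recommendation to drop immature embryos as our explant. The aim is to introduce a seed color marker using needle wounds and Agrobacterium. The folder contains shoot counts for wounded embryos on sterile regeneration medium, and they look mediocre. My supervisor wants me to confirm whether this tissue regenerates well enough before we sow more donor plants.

I can't find any plates that received both the needle and the bacteria. The recommendation seems to assume that yield can only fall once Agrobacterium arrives. It often does, but pricked immature camelina embryos can make a little over twice as many shoots when inoculated, whereas unpricked ones gain nothing. That finding is tentative, and crambe could easily go the other way. I need a direct measurement before I reject the tissue.

My first embryos will therefore go to wounding followed immediately by real inoculation. As supplies permit, I'll run untreated, wounded-only, and inoculated-only groups beside them, plus a wounded mock to show what the liquid and handling contribute. Each needs at least three dishes of 20. I'll keep Timentin equal throughout and leave out the selective agent, which would confuse poor regeneration with poor gene transfer.

For each dish, I'll divide adventitious shoots by the embryos originally plated, including any that die. Then I'll see whether wounding changes the effect of inoculation. My recommendation will rest on the combined treatment, with transgenic yield measured separately.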